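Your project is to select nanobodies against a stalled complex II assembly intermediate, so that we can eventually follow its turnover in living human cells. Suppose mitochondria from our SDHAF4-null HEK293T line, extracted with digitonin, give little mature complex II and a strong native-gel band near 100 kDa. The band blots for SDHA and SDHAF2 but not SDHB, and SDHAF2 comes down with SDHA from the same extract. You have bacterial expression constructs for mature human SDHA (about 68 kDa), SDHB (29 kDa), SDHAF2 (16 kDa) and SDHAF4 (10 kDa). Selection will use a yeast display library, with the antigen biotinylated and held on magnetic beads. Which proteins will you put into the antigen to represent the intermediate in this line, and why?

The band contains SDHA and SDHAF2, and the two come down together, so they are probably partners and not merely migrating side by side. Together they weigh about 84 kDa. That leaves roughly 16 kDa unexplained, and we should ask whether it needs explaining.

Adding SDHAF4 would give a tempting 94 kDa, but these cells cannot make it. Adding SDHB would give 113 kDa, but the band does not blot for it. A hidden epitope is possible, though SDHB's absence is what we would expect when the factor that helps pass SDHA on to it is missing.

Could there be an unknown partner, or a second SDHAF2? We cannot exclude either, but native migration depends on shape, charge and bound dye or detergent. An 84 kDa pair running near 100 is too ordinary to justify adding anything.

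Now consider how much antigen to use. At the micromolar concentrations of purification, the pair should hold together. Dilute it to low nanomolar levels, or wash for much longer, and selection meant to favor better binders could instead favor binders to a separated subunit. Crowd the beads heavily, and weak binders survive through multiple contacts. Moderate loading from a concentrated stock, followed by short washes, should sit between those problems.

The state of SDHA matters too, since bacterial expression may leave it without covalent flavin. SDHAF2 promotes flavin attachment in the presence of FAD and a dicarboxylate, and losing SDHAF4 should block a later step. Supplying those small molecules should therefore bring us closer to the cellular form without another protein.

I would make the antigen from SDHA and SDHAF2 alone, assembled with FAD and fumarate, with the biotin on SDHA. Check that SDHAF2 remains on the beads after a mock selection, and deplete the library against each single protein so that the survivors favor the pair. I am quite confident of this composition, though less sure that any given nanobody will recognize it inside mitochondria without altering its turnover.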